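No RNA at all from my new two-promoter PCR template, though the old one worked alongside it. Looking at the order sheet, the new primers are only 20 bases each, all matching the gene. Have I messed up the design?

Almost certainly the T7 promoters were left off, which is an easy slip and cheap to fix. Primers with 20 gene-matching bases will amplify perfectly well, but the product gives the polymerase nowhere to start. With promoter tails they would be about 40 to 50 bases long. Your old template working shows that the reagents are fine, and comparing the two order sheets should confirm the difference.

1. Reorder both primers with the promoter added at the 5′ end, keeping your existing gene-matching parts. Copy the tail from the old primers or the kit manual, including the Gs where transcription starts and about five spare bases upstream. Use the same tail, written in the same direction, on both, without reverse complementing it for the reverse primer. Standard desalted oligos are fine.

2. Keep the PCR product you have, because it makes an excellent template for the new primers if it was a clean band. Use about 1 ng, or 1 µL of a thousandfold dilution.

3. Run five cycles at the annealing temperature that already worked, since the tails don't pair at first, then about 25 with annealing 5 to 10°C higher.

4. Run the new product beside the untailed one on a 2% gel. It should be a single band roughly 40 to 60 bp longer.

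5. Column purify it and transcribe 0.5 to 1 µg per 20 µL as before, with the old template as a positive control. Allow the usual incubation, then heat to 75°C for five minutes and cool slowly to anneal.

If your gene fragment is already cloned between two T7 promoters, as in L4440, you may not need to order anything. Your present primers would sit inside the promoters and leave them out, but a standard T7 primer alone will amplify the insert with both attached. Otherwise, reordering is quicker than cloning, and you can save the short primers for sequencing the new template.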